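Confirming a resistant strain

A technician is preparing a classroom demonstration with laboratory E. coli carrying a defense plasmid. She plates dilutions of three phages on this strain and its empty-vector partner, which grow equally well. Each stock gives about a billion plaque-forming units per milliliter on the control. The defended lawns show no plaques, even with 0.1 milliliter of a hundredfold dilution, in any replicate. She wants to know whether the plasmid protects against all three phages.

The natural first step is to calculate efficiency of plating, the titer on the defended lawn divided by the titer on the control. Here that is the right choice.

The ratio can mislead when plaques continue to form although each infection yields fewer progeny. Normal or mildly reduced counts may then conceal considerable defense, and multiplication should be measured in liquid before a pair is called weak or negative, or homologs are ranked. In this case, however, all three phages fail to form plaques, and the question is simply whether protection exists. There is no apparent negative to recheck.

Because the count is zero, the technician reports a detection limit. One plaque from 0.1 milliliter of a hundredfold dilution would represent 1,000 plaque-forming units per milliliter. Dividing by the control titer puts efficiency of plating below a detection limit of about one in a million.

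She records protection against all three phages and proceeds with the demonstration. She makes no claim about mechanism, since these plates do not show whether infected cells survive.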